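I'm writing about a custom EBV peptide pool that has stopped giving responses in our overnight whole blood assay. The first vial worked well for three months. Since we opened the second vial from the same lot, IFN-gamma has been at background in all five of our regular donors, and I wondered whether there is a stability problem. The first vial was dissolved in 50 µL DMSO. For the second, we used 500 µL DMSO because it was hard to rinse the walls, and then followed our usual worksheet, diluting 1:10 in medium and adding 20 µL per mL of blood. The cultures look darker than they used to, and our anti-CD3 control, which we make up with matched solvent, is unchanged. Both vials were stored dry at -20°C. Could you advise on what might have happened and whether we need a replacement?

The likeliest cause is underdosing. Using 500 µL made the stock ten times weaker, so the unchanged worksheet delivers a tenth of the peptide. The peptides themselves are probably fine.

- Restoring the original dose takes 20 µL of the undiluted second stock per mL of blood. That gives 2% DMSO instead of your usual 0.2%, which I'd avoid routinely because it can suppress responses. Try 5 µL per mL, giving a quarter of the original dose at 0.5% DMSO.
- Compare both doses with the current dilution in two donors, alongside matched solvent and anti-CD3 controls and any remaining first stock.

The darkening isn't explained by this, as final DMSO was unchanged. Check for haemolysis and tighter caps, although normal anti-CD3 responses are reassuring.

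If the quarter dose fails, or you need results comparable with earlier runs, dissolve a replacement in 50 µL. Either way, update the worksheet and freeze single-use aliquots.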